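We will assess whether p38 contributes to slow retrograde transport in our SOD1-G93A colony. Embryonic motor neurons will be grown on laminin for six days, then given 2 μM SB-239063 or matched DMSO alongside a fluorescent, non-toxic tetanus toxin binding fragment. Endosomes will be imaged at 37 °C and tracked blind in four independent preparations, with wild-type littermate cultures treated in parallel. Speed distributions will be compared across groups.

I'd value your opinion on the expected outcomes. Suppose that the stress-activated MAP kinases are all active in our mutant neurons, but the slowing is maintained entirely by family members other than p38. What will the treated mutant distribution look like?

I first wonder what else SB-239063 could inhibit, because the slowing here would rest on the JNKs, and some related imidazole inhibitors also affect JNK2 and JNK3. But SB-239063 is a more selective compound, inhibiting p38 alpha at tens of nanomolar with much weaker activity against JNK. A false rescue would require substantial JNK suppression at 2 μM while competing with millimolar cellular ATP. Slight inhibition is conceivable, but enough to normalise transport seems unlikely.

Could the other ingredients move the distribution? DMSO can affect membranes and microtubules, but it is matched and would be only 0.02% from a 10 mM stock. Laminin signals through integrins, the tetanus fragment selects a particular endosome population, and temperature and illumination affect motility. All are shared between treated and vehicle cultures, so none should imitate a drug effect.

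I therefore expect the treated mutant distribution to largely overlap the DMSO mutant distribution, still shifted towards slow speeds relative to wild-type, with any excess pausing retained. To make that negative result interpretable, I would confirm that phosphorylation of the p38 substrate MK2 falls while phospho-c-Jun persists. It would then correctly indicate that ongoing p38 alpha/beta activity is not maintaining the slowing.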